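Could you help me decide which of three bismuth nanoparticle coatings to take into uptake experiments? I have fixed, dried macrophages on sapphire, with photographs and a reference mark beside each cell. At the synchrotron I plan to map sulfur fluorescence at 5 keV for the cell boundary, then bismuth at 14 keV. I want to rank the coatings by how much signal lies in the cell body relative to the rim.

A quick ranking could credit a coating with uptake that never happened. Even fixed, dried cells can shrink during a 5 keV scan, pulling surface bismuth inside the boundary you just recorded. Your reference marks correct drift but cannot undo that deformation.

Collect every bismuth map at 14 keV first. Then map sulfur, using the shortest dwell that shows the boundary. Labs differ on whether shrinkage occurs, so photograph the cells again and compare dimensions before calculating ratios. Where a cell has contracted, define its rim from the original photograph.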